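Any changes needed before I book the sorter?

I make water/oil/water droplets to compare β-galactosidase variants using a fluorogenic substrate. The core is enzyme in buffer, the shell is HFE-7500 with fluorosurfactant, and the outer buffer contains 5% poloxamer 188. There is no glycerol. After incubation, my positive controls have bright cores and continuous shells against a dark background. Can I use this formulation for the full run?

Keep your formulation and book the sorter. Run the usual enzyme-free and positive controls, gate on scatter to select single-core droplets, and set the fluorescence threshold from those controls. Look at a few sorted droplets under the microscope to confirm that they survive the nozzle.

The time to question 5% poloxamer without glycerol is when making lipid vesicles from octanol double emulsions. There, the octanol has to withdraw and leave a bilayer, and the vesicle can rupture during that separation. Experience is inconsistent across laboratories, for reasons still untested, so anyone doing that should check dye retention on a small scale and try 0.1% w/v if the vesicles break.

Your shell is fluorinated oil, and it stays around the core throughout the experiment. There is no octanol to withdraw and no bilayer to form, so the vulnerable step never occurs. Bright cores on a dark background can be read in the ordinary way, as intact compartments holding their product. Cutting the surfactant could simply make a working emulsion less stable.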